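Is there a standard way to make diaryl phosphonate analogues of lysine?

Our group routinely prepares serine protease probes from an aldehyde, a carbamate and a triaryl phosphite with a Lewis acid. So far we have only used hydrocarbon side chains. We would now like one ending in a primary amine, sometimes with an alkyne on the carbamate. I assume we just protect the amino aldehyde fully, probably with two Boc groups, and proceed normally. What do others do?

Put the side-chain nitrogen in as an azide by condensing 5-azidopentanal. That brings a reaction limited to about 5% with double Boc protection up to approximately 60–70%, alkynyl carbamates included. Lewis acid removal of one Boc may explain the difference. Pair triphenyl phosphite with copper(II) triflate in dichloromethane, without reductants, and the 4-acetamidophenyl phosphite with boron trifluoride etherate in acetonitrile. Afterwards, about 72 hours with polymer-supported triphenylphosphine in THF, and water for hydrolysis, liberates the amine. Experience is limited, so test each pairing. Small azides may explode and need small batches, shielding and no distillation.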